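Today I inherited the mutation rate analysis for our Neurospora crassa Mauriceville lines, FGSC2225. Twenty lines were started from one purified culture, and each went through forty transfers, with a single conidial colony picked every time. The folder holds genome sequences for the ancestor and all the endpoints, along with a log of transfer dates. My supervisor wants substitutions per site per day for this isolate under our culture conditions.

The strain name makes me pause. Mauriceville is largely deficient in repeat-induced point mutation (RIP), even beside a proficient mate. That matters when its genome is averaged into a sexual-cycle rate, or when it carries a duplication that someone hopes to mutate in a cross.

These lines, though, were passed through conidia and never crossed. RIP does not operate during vegetative growth in any strain, so there is no missing RIP contribution to account for. The ordinary mutation accumulation analysis is right.

I will call substitutions in each endpoint against the ancestor, remove variants already present at the start, and inspect the read support. I will apply the same depth and mapping filters when counting callable sites. For each line I will multiply callable sites by days of growth, add those products, and divide the total number of new substitutions by that sum. Resampling the lines will give a confidence interval.

All twenty lines stay in, and I will label the result as this isolate's vegetative rate under our conditions.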